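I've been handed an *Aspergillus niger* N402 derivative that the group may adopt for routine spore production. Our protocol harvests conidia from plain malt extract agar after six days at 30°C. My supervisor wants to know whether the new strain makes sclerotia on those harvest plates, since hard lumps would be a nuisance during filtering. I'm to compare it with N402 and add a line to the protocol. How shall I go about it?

Plain plates would be a poor choice if I were looking for a lost ability to make sclerotia. N402 doesn't give them in six days on this agar, so I would need malt extract agar with 1% Triton X-100 to see a defect against it.

But my supervisor is asking what turns up on our harvest plates. Those plates are the very condition of interest, and a zero on them is a real answer. What either strain could do with an inducer has no bearing on our filtering.

I'll inoculate replicate plates of both strains at our normal production density, using one batch of plain malt extract agar, and incubate them at 30°C. On day 6 I'll go over them with the stereomicroscope and count any sclerotia per plate, repeating with independent cultures as we usually do. If I find some, I'll put their number in the protocol. If I find none, I'll write that the strain showed no sclerotia under our six-day harvest conditions.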